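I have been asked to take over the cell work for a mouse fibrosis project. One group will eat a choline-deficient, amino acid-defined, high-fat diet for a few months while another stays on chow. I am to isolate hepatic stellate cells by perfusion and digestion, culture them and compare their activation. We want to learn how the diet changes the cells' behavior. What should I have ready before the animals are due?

My instinct is to rehearse on spare chow mice and assume that clean cultures mean I am ready. That would mislead me. Without antibiotics, this diet consistently yields preparations with bacteria in them under the very precautions that work for chow. The problem is known from one facility, so ours might differ, but replacing lost animals would take months.

I will still sterilize the tubing and put the enzymes through a sterilizing filter. The opening EGTA perfusion stays as it is. From digestion onward, through washes, gradient and any staining or sorting, each buffer gets 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin. It is not established that every buffer needs them, so I have no basis for picking one to skip.

I cannot assume the drugs leave activation untouched, which means the controls get them too. Nor can I count on sterility, so I will inspect the fresh cells and then the cultures each day.

I am ordering all three antibiotics now, for use from the first isolation.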